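When does a missing signal mean what we think it means?

In fly larval tissue, a reporter gene reveals cells under stress. After prolonged induction of cell killing and a recovery period, it marks survivors but barely marks dying cells, probably because advanced death depletes it. Those cells seem never to have responded.

Fungal spores are often scored as swallowed by airway cells if they escape a dye that cannot enter those cells. Yet spores outside also stain weakly, probably because arrested germination leaves less wall to stain. Uptake is greatly overestimated.

In both, the condition being studied changes how well its target can be labelled.

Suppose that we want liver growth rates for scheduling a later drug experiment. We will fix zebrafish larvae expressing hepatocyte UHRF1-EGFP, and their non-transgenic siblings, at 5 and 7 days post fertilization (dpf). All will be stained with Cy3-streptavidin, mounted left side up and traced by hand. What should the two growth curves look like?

Our label also depends on its target's condition, since streptavidin binds the hepatocytes' own biotin. UHRF1 corresponds to the killing or arrest, and Cy3 to the fading reporter or dye. These transgenic livers stain at 5 dpf but not at 7, probably through loss of hepatocyte functions, although EGFP still shows them. Expect a normal sibling curve and a false collapse in transgenics. A shorter induction followed by several hours of recovery helps in flies, but we need day 7, so we must change labels.

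1. Preserve EGFP, avoiding peroxide bleaching, and image both channels.
2. At 5 dpf, trace transgenic lobes independently in each channel.
3. If the areas agree, use EGFP for transgenics and Cy3 for siblings at both ages. Otherwise, measure sections.
4. Check some 7 dpf livers anatomically, because later agreement is assumed.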